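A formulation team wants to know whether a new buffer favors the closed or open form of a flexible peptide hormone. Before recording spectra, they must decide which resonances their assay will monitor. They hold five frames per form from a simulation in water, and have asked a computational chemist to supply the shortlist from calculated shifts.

1. Which solvent treatment should underlie the shortlist, and why?

The chemist should compute GIAO shieldings on the peptide alone in COSMO (ε = 78.4). Including nearby water molecules gives more realistic absolute amide proton values, but real spectra average over countless water positions. Sampling just five adds enough variation to lose most candidate resonances, whereas a steady continuum offset drops out of the comparison.

2. What earns a resonance its place?

It needs S = |mean_closed − mean_open| / √[(s_closed² + s_open²)/2] above 3.29, with s the standard deviation across frames. Every nucleus gets scored, as atom type offers no shortcut. The strongest candidates also pass with fast empirical tools such as UCBShift-X, which can distinguish forms at least as sharply as DFT.

3. What should be verified before the assay relies on it?

Outcomes differ among laboratories, so the chemist should rerun a handful of sites with water present and see whether the spread grows. Amides that swap solvent for an internal hydrogen bond need caution, because their offset may differ between forms. Clean separation alone does not establish accuracy.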